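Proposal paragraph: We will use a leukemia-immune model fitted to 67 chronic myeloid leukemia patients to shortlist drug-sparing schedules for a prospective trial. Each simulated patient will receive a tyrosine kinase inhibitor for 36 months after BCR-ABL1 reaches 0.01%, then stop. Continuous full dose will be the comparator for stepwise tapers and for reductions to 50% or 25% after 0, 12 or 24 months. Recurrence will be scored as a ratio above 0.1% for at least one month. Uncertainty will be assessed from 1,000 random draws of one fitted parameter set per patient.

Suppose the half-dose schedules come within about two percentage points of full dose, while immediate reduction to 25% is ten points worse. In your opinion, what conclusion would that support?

I picture a residual leukemic cell in this model, its clone already driven down to 0.01%. Whenever it leaves quiescence, it meets drug and immune cells. At half dose, killing can still outpace division, and the slow awakening of dormant cells largely sets the decline. At quarter dose, some patients' clones can persist or regrow, leaving more cells than immunity can contain when treatment stops.

Could the fixed 36 months manufacture that pattern? A longer wait would deplete the clone further and could shift recurrence rates, but every schedule shares the same clock. To overturn the result, duration would have to affect the schedules very differently, and extra time won't rescue a dose that permits regrowth. I think the window defines the claim's scope without undermining it.

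I also note that my cell obeys an assumed dose-response relationship, which the 1,000 draws don't test. That limits clinical claims, but is acceptable for choosing trial arms.

I would conclude that, within this model and window, halving the dose after reaching 0.01% largely preserves the chance of treatment-free remission, whereas dropping immediately to 25% compromises it. I would shortlist the half-dose schedules against full dose, omit immediate quarter dosing, and leave clinical non-inferiority to the trial.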